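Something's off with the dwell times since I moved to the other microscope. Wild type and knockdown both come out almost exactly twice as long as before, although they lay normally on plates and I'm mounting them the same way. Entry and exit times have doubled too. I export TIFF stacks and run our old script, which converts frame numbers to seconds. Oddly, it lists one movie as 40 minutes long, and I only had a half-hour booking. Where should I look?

Look at the frame interval in your script. A 40-minute movie can't fit into a half-hour booking, and every measurement doubling in both groups points to the conversion from frames to seconds. Your worms are almost certainly behaving as before.

Most likely, the new microscope records twice as fast as the script assumes. For example, frames taken every 0.5 seconds but treated as one second apart would turn 20 minutes into 40. The next possibility is that the export contains two images per time point, either two channels or two z planes, and the script counts each as a new frame. Less likely, the export is duplicating frames to match a playback rate.

To tell these apart, open the original file for that movie in the acquisition software, or in Fiji through Bio-Formats, and note the number of time points and the first and last timestamps. Use the original because TIFF exports often lose timing information. If the TIFF has one image per time point, compare the real interval with the script's value and correct it. If it has twice as many, step through a few images. Alternating brightness or focus means channels or planes, so export just one or use Fiji's Deinterleave command. Identical pairs mean you should re-export without frame rate conversion.

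If the metadata are missing, record for two minutes by stopwatch with the same settings, then run that file through your usual export and script. A reported length of four minutes confirms the error and gives you a test for the fix.

You shouldn't need to repeat any imaging. Recalculate from the real timestamps rather than simply halving everything, since the actual interval can differ from the requested one, and check one movie from the old microscope before pooling the datasets. Then have the script read or ask for each movie's interval and print the total duration, so the next change of settings is obvious.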